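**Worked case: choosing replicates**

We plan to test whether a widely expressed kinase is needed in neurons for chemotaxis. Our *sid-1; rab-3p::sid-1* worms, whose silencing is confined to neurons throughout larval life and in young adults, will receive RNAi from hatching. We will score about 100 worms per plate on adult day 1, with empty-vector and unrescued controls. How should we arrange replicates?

A single promoter assigns the tissue, which can mislead when it is used outside the conditions of its validation. In lifespan work, *rab-3* transgenes can become active in intestine from about adult day 5, so that gut effects might be called neuronal. That requires the experiment to extend into those ages.

Here, scoring ends on day 1, within the validated period, and later expression cannot change earlier behaviour. Use the usual design. Grow three or more independent batches, run treatments and controls together in each, and score them blind. Compare chemotaxis indices with batch as the replicate, and interpret a defect specific to the rescued strain as neuronal.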